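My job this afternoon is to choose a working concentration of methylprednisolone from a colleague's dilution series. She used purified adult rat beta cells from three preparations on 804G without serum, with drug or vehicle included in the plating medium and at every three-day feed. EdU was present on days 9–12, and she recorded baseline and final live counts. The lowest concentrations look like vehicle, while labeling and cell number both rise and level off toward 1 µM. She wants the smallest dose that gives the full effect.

I should compare each concentration with vehicle from the same preparation and find where the response reaches its plateau. That comparison will decide the dose.

The flat wells would be hard to interpret if the cultures had waited until around day 6 for treatment, since these cells can remain viable after losing their ability to proliferate in response to glucocorticoids. Here the drug was in the plating medium and was maintained at every feed. That is an early start, and continuous exposure still recruits cells on days 9–12. I can read the bottom of the curve as too little drug to produce a detectable effect.

I will average technical replicates, plot the EdU fraction against log concentration, and fit the usual sigmoid for each preparation. Then I will divide final live counts by vehicle and by baseline to confirm that the labeling comes with real expansion. I will recommend the lowest tested concentration that consistently reaches the plateau on both measures. Her schedule can stay as it is.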